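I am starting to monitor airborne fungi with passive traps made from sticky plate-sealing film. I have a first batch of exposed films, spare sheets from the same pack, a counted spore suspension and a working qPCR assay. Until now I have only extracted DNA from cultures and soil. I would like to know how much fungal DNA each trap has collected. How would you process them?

Spores do not have to be removed from adhesive film to give up their DNA. If beads can reach them and the glue stays intact, beating the film yields roughly what the same spores would yield on their own. Trying to free them first with acetone or ethanol, then extracting the dried-down liquid, can leave you with no amplification at all, for reasons that remain unclear. Keep the film in the tube throughout lysis.

1. Start by beating a spare piece and examining its adhesive. Bio-Rad Microseal 'B' holds up, while materials that shed sticky lumps, such as carbon tape, can give no signal.
2. Spot a tenfold series of your suspension onto spare film and let it dry overnight. Prepare equal aliquots without film, along with unspotted film and reagent-only controls.
3. Trim the film to 3 × 1 cm, keeping the whole spot. Bring the edges together in a loose fold, because pressing it flat would shield the spores.
4. Add it to a PowerSoil Pro bead tube holding 800 µL of lysis buffer.
5. Process at 4.5 m/s for three cycles of 45 seconds, resting 15 seconds between them. Cool on ice, run a second set and cool again.
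6. Follow the remaining kit steps and collect the DNA in about 36 µL.
7. Fit your standards to Cq = m × log10(copies) + b. Efficiency is 10^(−1/m) − 1, and copies per extract are 10^((Cq − b)/m) × elution volume / template volume.
8. Divide the copies from spiked film by those from the matching aliquot. A value near one means that you can move on to the traps.
9. Extract several pieces from every trap, because deposits may be uneven, and average their copies per square centimetre.

Support for this procedure is modest and does not establish a general detection limit. Take yours as the smallest spike that amplifies reliably, and repeat the check for other spore types or greased surfaces.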